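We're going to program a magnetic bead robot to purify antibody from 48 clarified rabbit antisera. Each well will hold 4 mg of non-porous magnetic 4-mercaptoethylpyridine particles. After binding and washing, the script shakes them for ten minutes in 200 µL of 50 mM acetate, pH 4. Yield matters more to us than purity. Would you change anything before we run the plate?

Yes, I would change the eluent. Your wells contain 20 mg/mL particles, where 50 mM acetate frees less than a fifth of bound antibody. Expect around three-quarters with 0.5 M acetate at pH 4, along with more albumin.

Because outcomes vary among labs, run a few matched wells at both strengths before trying a lower pH. Read them with an IgG-specific assay, and check purity and eluate pH. If the weak buffer falls short, program two ten-minute elutions, each in 200 µL of 0.5 M acetate, and pool them.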